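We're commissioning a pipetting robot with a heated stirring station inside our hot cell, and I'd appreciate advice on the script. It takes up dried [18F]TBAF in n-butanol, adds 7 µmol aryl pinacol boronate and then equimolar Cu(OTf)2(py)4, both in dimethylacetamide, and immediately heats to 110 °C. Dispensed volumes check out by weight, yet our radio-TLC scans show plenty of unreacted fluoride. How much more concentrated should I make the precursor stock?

Leave the concentration alone for now and reorder the script. Have the robot dispense copper into the fluoride, stir for 300 seconds at room temperature, add boronate with a fresh tip, and only then start heating. Your current script omits that period of copper–fluoride contact, which can nearly double incorporation from a small precursor charge. A stronger stock would compensate by consuming more material on every run. The benefit is not widely tested and the timing is unoptimized, so run each script several times before revisiting concentration.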